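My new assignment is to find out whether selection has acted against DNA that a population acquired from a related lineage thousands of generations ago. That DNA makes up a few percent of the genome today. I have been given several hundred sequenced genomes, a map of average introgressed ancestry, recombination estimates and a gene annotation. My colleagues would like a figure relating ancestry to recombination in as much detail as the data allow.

I should get maps from several callers and find the scales at which they agree before interpreting any of them. With ancestry this old and rare, agreement may be poor across tens to hundreds of kilobases and become good only past several megabases. The large sample is false comfort, because a tract overlooked in every carrier never enters the average.

The errors probably have a direction, too. Low recombination leaves physically longer tracts that are easier to find. That drags the correlation with recombination downward, even below zero for some callers and thresholds, whereas selection against introgression raises it.

I will work in this order.

1. For each caller, I compute frequency from mean posteriors and from calls at several thresholds.
2. I interpolate ancestry and recombination onto an even grid, using genetic distance if timing matters, and cap extreme rates or take logs.
3. I run the maximal overlap Haar wavelet transform on each chromosome, since ordinary windows blend scales.
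4. At each scale, I calculate variance as the mean squared coefficient and correlate the maps' coefficients. I weight chromosomes containing that scale by length and jackknife over chromosomes.
5. I then get each map's correlation ρ with recombination in the same way. A scale adds ρ√(pq) to the overall correlation, where p and q are its shares of the two variances. Among-chromosome and leftover scaling terms supply the rest.
6. I check whether gene density explains the pattern.

Only findings that survive every caller and threshold belong in my conclusions, and even those could reflect shared bias. Since drift has no systematic relation to recombination, ρ² at dependable scales roughly bounds selection's share of ancestry variance from below.

I will flag negative fine-scale values as probable artifacts, though a real reversal of selection could also cause them. The megabase guideline has narrow support, so my own comparison sets the figure's resolution.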